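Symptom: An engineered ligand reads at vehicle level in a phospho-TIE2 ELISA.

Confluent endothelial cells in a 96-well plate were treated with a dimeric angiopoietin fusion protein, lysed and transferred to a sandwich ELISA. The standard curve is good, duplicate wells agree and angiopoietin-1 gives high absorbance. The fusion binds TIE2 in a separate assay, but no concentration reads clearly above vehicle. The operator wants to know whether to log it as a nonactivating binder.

Such readings arise either when nothing is activated or when activation is confined to a small receptor pool at cell junctions. The ELISA captures TIE2 from the entire lysate, so a local response sinks toward baseline even when the kit works perfectly.

**Action:** Measure intact junctions before logging the result. Treat confluent coverslips for one hour with vehicle, angiopoietin-1, angiopoietin-2 (recruitment with little activation) or a fusion titration beginning near a few hundred ng/mL. Fix, stain for total TIE2, phospho-Tyr992 TIE2 and nuclei, and use constant, unsaturated imaging settings. Without seeing the phospho channel, mark several hundred random contacts per condition. Within each, take phospho over total signal after background subtraction, which corrects for receptor buildup.

**Decision:** A ratio reliably above vehicle across three or more independent experiments indicates weak junctional agonism despite the ELISA. Log the fusion as nonactivating under these conditions only if this also is negative and the controls behave. Few ligands have been examined this way, all in overexpressing cells, so validate your staining with TIE2 knockdown.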